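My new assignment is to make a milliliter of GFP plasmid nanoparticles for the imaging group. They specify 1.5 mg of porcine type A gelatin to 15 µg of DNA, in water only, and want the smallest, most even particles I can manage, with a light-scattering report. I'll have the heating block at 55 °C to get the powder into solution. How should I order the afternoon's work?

Ordinarily I'd add the DNA as soon as the gelatin cleared, but at this 100:1 ratio, mixing at 55 °C makes particles over double the size I'd get at 37 °C, and much less even. So I need a gap between dissolving and mixing, and any further heating belongs after assembly. I'll set a second block to 37 °C and leave the dissolved gelatin and the plasmid there in separate tubes, 0.5 mL each. Once both reach that temperature, I'll combine them and vortex on the highest setting for a minute.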